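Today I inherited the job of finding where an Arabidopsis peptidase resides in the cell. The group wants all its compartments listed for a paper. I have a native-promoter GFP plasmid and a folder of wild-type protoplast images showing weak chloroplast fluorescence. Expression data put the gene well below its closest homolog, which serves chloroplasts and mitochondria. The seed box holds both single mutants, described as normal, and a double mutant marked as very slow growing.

My first impulse is to turn up the laser, but that leaves the homolog in every cell. The mutants suggest redundancy, and an abundant, redundant paralog can keep a scarce protein from being seen in one compartment even with sensitive imaging. I need to vary the genetic background before deciding about mitochondria.

First, I will confirm that the homolog's single mutant is a true knockout. I will leave the double aside, since sick cells would be hard to interpret.

Next comes the comparison that matters most. I will make protoplasts from that knockout and wild type on the same day and give both the existing plasmid. Because the promoter is unchanged, a difference points to the background. I will also build a UBIQUITIN10 version for wild type, to see whether simply having more protein reveals another location.

For controls, I need the tagged homolog to show real mitochondrial labeling, plus cells of each genotype carrying only mitochondrial dye to fix my thresholds.

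I will image around 24 hours after transfection, keeping settings constant and exposing for mitochondria. Projections can fake overlap, so I will score single sections and log the fraction of positive cells in each independent preparation.

If both the knockout and the strong promoter show mitochondria, I have support for targeting. If only the strong promoter does, I must allow for mistargeting. I will measure my gene's transcript in the knockout in case it is induced, then look for independent support in wild-type organelle proteomics or mitochondria-specific complementation. A blank stable line would settle nothing.

My table will pair each location with its promoter and genotype, without implying wild-type amounts. This reasoning rests on qualitative evidence from one paralog pair, so I should restore the homolog and see whether any new signal disappears. The mechanism is unknown, and I will not call it import competition.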